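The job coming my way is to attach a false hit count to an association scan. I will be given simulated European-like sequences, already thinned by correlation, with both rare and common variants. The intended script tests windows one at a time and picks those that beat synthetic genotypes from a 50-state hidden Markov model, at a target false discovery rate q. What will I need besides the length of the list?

My instinct is to multiply the length by q, but that would undercount. The synthetic genotypes are knockoffs, meant as negative controls, and in this sort of simulation the 50-state ones let the rate exceed q for both variant classes.

So I chiefly need a measured rate. I will cut out a typical 200 kb region, prepared as usual, and simulate a few hundred traits whose causal variants I choose. After running the script, I will average the fraction of selections containing no causal variant, keeping rare and common apart. Empty runs count as zero, and if almost all are empty I will boost the signal and start over.

If both averages meet q within simulation error, the script stays. Otherwise I can report those averages or move to sequential regression knockoffs, five sets of which hold the target in these conditions. Moving takes four steps.

1. I keep one variant per cluster at |r| > 0.75, reading hits as whole clusters because causal members can be dropped.
2. With n people, I regress each variant successively on up to n^(1/3) of its most correlated neighbours (within 100 kb, |r| > 0.05) and their existing knockoffs. Fitted values plus permuted residuals give five jointly generated sets.
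3. I score real and knockoff windows identically as T = −log10(p), including the top 10 ancestry principal components against leftover confounding.
4. I subtract the median of each window's other scores from its highest. Among margins reaching t, I count R real and K knockoff winners, then take real winners at the lowest t satisfying (1 + K)/(5 × max(1, R)) ≤ q.

My supervisor asks, "Why do the original controls let too much through? Don't you need to know that first?"

They reproduce rare variant correlations less faithfully than sequential ones do in these simulations. That this causes the excess is a guess, and the culprit might be haplotype estimation rather than the model family. Counting against known truth works either way. I will run the check, switch if it fails, and recheck before quoting a number.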